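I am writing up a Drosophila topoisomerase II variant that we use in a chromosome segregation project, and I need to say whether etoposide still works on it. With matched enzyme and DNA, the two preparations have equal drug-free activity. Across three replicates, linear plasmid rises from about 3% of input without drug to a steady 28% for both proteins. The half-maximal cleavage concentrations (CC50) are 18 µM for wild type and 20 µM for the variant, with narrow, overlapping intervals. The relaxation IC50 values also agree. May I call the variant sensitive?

A CC50 marks the halfway point of an enzyme's own cleavage curve, whatever the height of that curve. It misleads when a variant traps far fewer complexes at saturation, because the midpoint and the catalytic IC50 can then look normal although little DNA is broken.

Your measurements exclude that possibility. Both enzymes climb from about 3% to 28% of input DNA, so each has a net maximum of about 25 percentage points, and their ratio is about one. The preparations are matched and equally active. Your midpoints therefore describe responses of the same size and can be compared directly.

Go ahead with the usual reading. Report the two CC50 values with their intervals, give the IC50 values alongside them, and show the cleavage curves in the units you already use. The difference between 18 and 20 µM lies within your uncertainty and needs no explanation. You can state that the purified variant remains sensitive to etoposide, with potency and maximal cleavage comparable to wild type. That statement requires no further titration.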